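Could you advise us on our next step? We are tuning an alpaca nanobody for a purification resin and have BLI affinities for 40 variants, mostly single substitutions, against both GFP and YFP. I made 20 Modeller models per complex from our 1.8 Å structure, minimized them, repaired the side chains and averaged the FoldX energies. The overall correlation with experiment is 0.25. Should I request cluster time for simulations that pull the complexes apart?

An energy calculated on a model depends on the program that built it, so your 0.25 describes Modeller and FoldX in combination. Your careful preparation does not separate them, since repair leaves the backbone alone and averaging preserves shared errors. I would postpone the simulations, which cost more and may rank no better.

Set aside some variants for a final check. Then make 20 Rosetta models of each complex, parent included, using your existing template and minimization. This is the step most likely to matter. Run FoldX, a statistical potential and MM-GBSA on both collections, each with its usual preparation, and correlate the variant means with RT ln Kd. Add models if the correlation is still climbing at 20.

Look at GFP and YFP separately before combining them, because a builder can introduce target-specific offsets that distort the overall trend. Compare builder and score combinations by bootstrapping over variants, and test the leader on those you reserved.

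The gain could approach twofold, but support comes from a single antibody system, so let your reserved variants decide.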